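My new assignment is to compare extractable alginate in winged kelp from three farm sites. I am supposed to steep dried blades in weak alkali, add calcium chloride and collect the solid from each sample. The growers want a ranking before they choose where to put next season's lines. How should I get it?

Ordinarily I would rank pellet weights, but those include any contaminants. Very dilute sugar kelp extracts give pellets with less mannuronic acid than fucose, and some alginate stays dissolved. Winged kelp might do likewise.

I will analyse washed and unwashed pellets for ash, and pellets and supernatants for fucose and both uronic acids, beside a known alginate. If pellets remain alginate-poor or alginate escapes, I will first try calculating yield from recovery-corrected uronic acids in the calcium precipitate plus a subsequent ethanol precipitate. The ranking waits for that check.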